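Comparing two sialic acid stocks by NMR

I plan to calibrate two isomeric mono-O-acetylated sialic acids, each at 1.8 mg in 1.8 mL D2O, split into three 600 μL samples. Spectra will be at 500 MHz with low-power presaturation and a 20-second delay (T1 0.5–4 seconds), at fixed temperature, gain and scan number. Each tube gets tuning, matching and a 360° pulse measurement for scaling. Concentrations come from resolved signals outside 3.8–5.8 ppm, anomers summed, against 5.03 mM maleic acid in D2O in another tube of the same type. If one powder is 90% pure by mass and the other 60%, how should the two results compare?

External-standard NMR with pulse-length scaling works best for stable, soluble small molecules with resolved, nonexchanging protons. It relies on full relaxation and comparable sample geometry. Here the tubes match, the 360° measurement corrects for probe loading, and 20 seconds allows over 99% recovery at the longest T1. The chosen signals also lie well away from the presaturated water.

O-acetylated sialic acids are less inert than typical standards. Their acetyl groups can migrate or hydrolyse, and their H3 protons can exchange with deuterium. Hydrolysis and H3 exchange are slow in fresh, neutral to mildly acidic D2O, so losses should be tiny beside the one-third difference expected. Migration matters mainly for 7- or 8-O-acetyl isomers, and it conserves total mono-O-acetylated material. Prompt acquisition and agreement between the first and last tubes would cover this. Mutarotation is already handled by summing anomers.

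Impurities could inflate the poorer sample's result if they contributed to its integrals. Water and inorganic salts add no signal there, while free acetate and unmodified sialic acid are excluded by using resolved, compound-specific peaks. Agreement between the O-acetyl and H3 integrals per proton provides a useful check.

The results should therefore track purity, in a ratio of 1.5 to 1. Assuming both are mono-O-acetyl-N-acetylneuraminic acids weighed as free acids (351.3 g/mol), 1 mg/mL is nominally 2.85 mM. The 90% powder should give about 2.56 mM and the 60% powder about 1.71 mM, within roughly a few percent given accurate weighing. Those measured concentrations are the values to assign to the stocks.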